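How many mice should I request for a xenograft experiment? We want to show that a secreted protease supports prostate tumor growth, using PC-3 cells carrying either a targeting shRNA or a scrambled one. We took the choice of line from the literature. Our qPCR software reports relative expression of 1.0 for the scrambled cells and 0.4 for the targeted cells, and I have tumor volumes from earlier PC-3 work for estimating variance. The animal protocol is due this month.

The usual approach is a power calculation from tumor variance, but that assumes the two groups differ in a protease the cells really make. Relative qPCR sets the control to 1.0 however faint it is, so your 0.4 could be scatter near the detection limit. Extra mice cannot repair that.

Open the raw Ct values today. Be concerned if the scrambled cells cross threshold in the mid-thirties, or trail the reference gene TBP by about five cycles or more. Then gather control PC-3 profiles from several RNA-seq projects unconnected with your protease. Scale each so that its protein-coding genes sum to a million. If the protease repeatedly lands below one while TBP is plainly present, it is probably unexpressed, whatever precedent suggested.

In that event, use the same tables to find an expressing prostate line, verify your stock, and rebuild the knockdown. Growth in a mouse might induce the gene, but demonstrate that in stored tumors before relying on it. Calculate group sizes only after you have shown clear starting expression and loss of the protein.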